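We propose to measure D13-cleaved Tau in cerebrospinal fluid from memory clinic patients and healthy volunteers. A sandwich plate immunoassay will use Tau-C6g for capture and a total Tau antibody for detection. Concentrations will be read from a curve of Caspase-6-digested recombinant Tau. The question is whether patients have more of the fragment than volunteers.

Establish that the signal in cerebrospinal fluid depends on cleaved Tau before converting any reading to a concentration. Tau-C6g stains paraffin sections of wild-type mouse brain, where Tau is understood to lack its epitope, and some of its staining in Alzheimer sections resists preadsorption. A sandwich assay may behave differently, so it needs its own test. A good standard curve shows only that the assay recognises the recombinant fragment.

Validation will proceed in this order:

1. One plate will carry study fluid, a positive control spiked with digested Tau, and epitope-free fluid. We will prepare the last by depleting pooled fluid with antibodies to other parts of Tau, and confirm depletion separately. Undigested Tau will be a further negative control.
2. Each material will be tested in wells with and without Tau-C6g. Background in wells without it will be corrected first.
3. The epitope-free fluid and undigested Tau must then read as blank. This is the main test, and a persistent signal will rule out the assay.
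4. If study fluid gives a signal, we will preincubate the capture antibody with digested or undigested Tau. Only the digest should block. Because bound competitor could itself be detected, we will use a Tau construct that lacks the detection antibody's epitope and include competitor-only wells.

If the plate assay fails, we may attempt a denaturing blot of concentrated fluid. Its standard will contain 189 ng of recombinant human Tau cut with 330 ng of active Caspase-6 at 37 °C for 1 or 4 hours, with undigested Tau and wild-type mouse lysate as negatives. The antibody detects this standard, but applying it to fluid is exploratory, and finding no band would leave the question unanswered.

We will compare patients with volunteers only after validation succeeds. If it fails and the blot shows nothing, we will report the fragment as undetermined and develop a different assay.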